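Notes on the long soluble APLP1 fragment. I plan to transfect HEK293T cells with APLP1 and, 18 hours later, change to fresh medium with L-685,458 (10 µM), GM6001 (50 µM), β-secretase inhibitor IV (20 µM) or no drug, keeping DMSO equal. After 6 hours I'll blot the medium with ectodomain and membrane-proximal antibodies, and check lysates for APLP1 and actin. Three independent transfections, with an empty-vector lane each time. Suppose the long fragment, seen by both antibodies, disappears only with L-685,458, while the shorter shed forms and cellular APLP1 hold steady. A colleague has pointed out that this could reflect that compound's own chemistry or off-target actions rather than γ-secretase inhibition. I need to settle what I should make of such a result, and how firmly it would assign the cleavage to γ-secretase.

The dose gives the colleague's concern some basis. L-685,458 inhibits cellular γ-secretase at roughly tens to hundreds of nanomolar, so 10 µM is around a hundredfold excess and can also inhibit signal peptide peptidase family enzymes. Those enzymes prefer type II membrane segments, however, whereas APLP1 is a type I protein and an established γ-secretase substrate. Off-target inhibition of β-secretase or metalloproteases fits poorly because their own inhibitors spare the fragment.

Toxicity or impaired secretion would have to remove nearly all of one product within six hours while leaving the shorter forms and cellular APLP1 unchanged, which is unlikely. Fresh medium removes previously released fragment, and inhibition should begin early in the collection. Steady cellular APLP1 is expected if this route consumes only a small fraction of it.

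The result would therefore be good evidence that release requires γ-secretase. The fragment's greater length and retained membrane-proximal epitope also favour direct cleavage within the membrane, without prior shedding. Compound-specific action is an unlikely alternative that does not change this reading. Loss with an unrelated inhibitor such as DAPT, or in presenilin 1/2 knockout cells, would confirm the dependence, while mapping the C-terminus would establish the cleavage site.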